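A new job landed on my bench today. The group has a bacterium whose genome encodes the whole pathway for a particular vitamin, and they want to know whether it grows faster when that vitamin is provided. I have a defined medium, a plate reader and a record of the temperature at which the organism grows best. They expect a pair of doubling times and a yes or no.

My first decision is temperature. Running only at the optimum is tempting, but a costly pathway does not necessarily limit growth rate. A benefit can be absent there and substantial elsewhere, so I will pilot cultures with and without the vitamin below, at and above the optimum.

For biotin in Staphylococcus aureus, 30°C is the best first choice, and 37°C can show nothing. I cannot assume that this transfers to other species or vitamins, and labs do not all agree, so my pilot has to serve as the check.

I will remove background vitamin, wash the inoculum and dilute it heavily. A synthesis mutant, if we have one, should grow only when supplemented. Each run must last for the slower culture's lag + doubling time × log2(target OD/starting OD).

Then I will fit ln(blank-corrected OD) against time during exponential growth and take ln2/slope as the doubling time. If the mutant behaves but the wild type shows no difference, I will try another temperature before starving the cells further. My yes or no will name the temperature and medium.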